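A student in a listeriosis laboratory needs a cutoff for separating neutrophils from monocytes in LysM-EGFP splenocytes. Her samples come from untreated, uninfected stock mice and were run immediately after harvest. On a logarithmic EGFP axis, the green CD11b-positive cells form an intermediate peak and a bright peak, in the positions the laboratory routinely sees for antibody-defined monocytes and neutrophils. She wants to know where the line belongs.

Fluorescence follows lysozyme promoter activity, so each cell type produces a spread of intensities around its own typical level. For any cutoff, total errors equal monocytes above it plus neutrophils below it. Raising the cutoff helps until the two count curves cross, which for well-separated peaks is near the valley.

Established splenic Listeria infection can bring those levels together, leaving no useful cutoff. Her mice are uninfected, so the resting severalfold gap applies. She should draw the line in the valley and count bright cells as neutrophils and intermediate cells as monocytes.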